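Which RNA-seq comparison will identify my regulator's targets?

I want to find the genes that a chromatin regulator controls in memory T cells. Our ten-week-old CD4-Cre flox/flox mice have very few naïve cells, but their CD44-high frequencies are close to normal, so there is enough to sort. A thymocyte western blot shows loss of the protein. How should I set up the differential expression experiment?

The usual choice would be knockout versus control CD44-high cells, but that could amount to sequencing wild-type cells twice. When mutants persist poorly, rare cells that avoided deletion multiply and become CD44-high. Youth, normal frequencies and a clean thymocyte blot do not rule this out.

Before making libraries, sort naïve, CD62L−CD44+ and CD62L+CD44+ fractions from both CD4 and CD8 cells, and test their DNA for floxed and deleted alleles. Where both appear, run qPCR. Take ΔCt as the floxed exon's Ct minus that of an unaffected locus, then subtract the ΔCt of Cre-negative floxed cells to obtain ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt), and between r and min(2r, 1) of the cells have an intact copy.

Sequence only subsets with confirmed deletion against matching controls. If the CD44-high cells kept the gene, they show that mutants failed to persist or compete, and their expression differences may simply reflect lymphopenia. To find targets in true memory cells, delete inducibly after a primary response and verify deletion there.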